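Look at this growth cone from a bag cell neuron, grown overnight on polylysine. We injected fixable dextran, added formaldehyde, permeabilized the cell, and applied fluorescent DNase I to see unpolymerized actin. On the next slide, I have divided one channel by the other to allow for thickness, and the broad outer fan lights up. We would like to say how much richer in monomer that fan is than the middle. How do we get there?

Take a sister dish and wash the monomer out before you fix it. Whatever still stains is signal you were wrongly counting. DNase I sticks to pointed ends and mitochondria too, and dividing by thickness removes neither.

Give the living cells 3–5 minutes in 1% Triton X-100 with 100 mM PIPES at pH 6.9, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol. These are marine neurons, so bring that to about 1000 mOsm with salts and sucrose. Rinse once, fix, and stain and image both dishes alike.

Now, region by region, divide the mean DNase I brightness of the extracted cones by that of the ordinary ones. Leave dextran out, because it has washed away. Show those fractions beside your enrichment.

You might bet on the fan keeping more, with all its filaments. Expect the middle instead, where mitochondria take up probe and exclude dextran. If so, our slide probably undersells the gradient. The evidence for that direction is slim, so let your own fractions decide.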